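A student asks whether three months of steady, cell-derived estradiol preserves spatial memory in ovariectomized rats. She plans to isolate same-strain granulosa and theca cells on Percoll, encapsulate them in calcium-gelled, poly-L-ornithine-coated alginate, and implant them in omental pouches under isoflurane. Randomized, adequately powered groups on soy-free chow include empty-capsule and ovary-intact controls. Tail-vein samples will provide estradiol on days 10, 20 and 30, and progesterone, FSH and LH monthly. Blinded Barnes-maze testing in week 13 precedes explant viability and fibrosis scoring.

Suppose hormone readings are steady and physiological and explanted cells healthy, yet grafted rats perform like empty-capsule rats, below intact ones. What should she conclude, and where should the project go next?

Before this null result can speak to estradiol, the rats must have been exposed for the full three months. Several other explanations are already covered. Empty capsules control for surgery and material, soy-free chow limits dietary estrogens that might protect the controls, and the intact rats' better performance shows that the maze can detect a relevant difference.

The sampling schedule leaves a gap, however. Estradiol is last measured on day 30, roughly two months before testing, so steady readings describe only the first third of the experiment. The later hormones seem reassuring, but they respond to other things. Granulosa cells release inhibin, which suppresses FSH, while progesterone can contribute to restraining LH. Encapsulated cells could also luteinize, or lose aromatase activity or their thecal androgen supply, while remaining alive and making progesterone. Viability stains and fibrosis scores would not reveal that change.

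Normal LH does make complete loss of estrogen less likely, but it cannot exclude a substantial decline. A graft whose estradiol faded during the second month could therefore produce these observations, including the poor memory. Alternatively, estradiol may have persisted and been insufficient, because cycling or other ovarian products matter, or because continuous progesterone opposed it. Those possibilities lead to quite different projects.

She can conclude with reasonable confidence that these grafts did not preserve Barnes-maze performance, but saying that three months of steady estradiol fails would risk a false negative. Her next step should be to measure estradiol through week 13, using a sufficiently sensitive method such as mass spectrometry on the later monthly samples and terminal blood, or a small new grafted cohort if no serum remains. If levels fell, the project should turn to sustaining graft output. If they held, the negative result becomes credible for this graft, and comparing steady with cyclic delivery is justified.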